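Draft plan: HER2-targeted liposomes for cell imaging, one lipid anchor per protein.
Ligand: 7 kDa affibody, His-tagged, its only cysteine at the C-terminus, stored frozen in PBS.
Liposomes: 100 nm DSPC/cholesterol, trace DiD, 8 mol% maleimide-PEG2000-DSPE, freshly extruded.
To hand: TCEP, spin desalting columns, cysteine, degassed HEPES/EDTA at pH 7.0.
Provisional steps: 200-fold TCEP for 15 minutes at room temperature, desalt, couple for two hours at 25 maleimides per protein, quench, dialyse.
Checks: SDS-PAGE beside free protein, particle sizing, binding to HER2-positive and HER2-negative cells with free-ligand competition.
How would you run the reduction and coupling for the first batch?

A single terminal cysteine limits each affibody to one anchor, and pH 7.0 favours thiols strongly over lysines. Storage in PBS may have produced disulfide dimers, so reduction is sensible. Fresh liposomes and a two-hour coupling should keep maleimide hydrolysis modest, while degassing and EDTA limit reoxidation.

Are 200 TCEP and 25 maleimides per protein comfortable figures when placed side by side? Roughly half the maleimide faces the liposome interior, leaving about twelve or thirteen accessible per protein. TCEP has no thiol, but its phosphine still reacts readily with maleimides. If a spin column lets through 5% of it, ten equivalents enter the coupling, nearly enough to consume the whole accessible supply. Even 2% leaves four. The actual carryover is unknown, but the apparent excess of maleimide depends heavily on one column performing well.

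Does the high loading of 8 mol% help? It sets the surface density, but leaves that ratio unchanged. Adding more liposomes would restore the excess at the cost of fewer ligands per particle. It is easier to use less reductant, since one exposed cysteine should not need 200 equivalents.

Would the checks distinguish success from failure? Conjugate differs from free protein by about 3 kDa of PEG-lipid, which should be visible on a gel suited to small proteins, and reducing sample buffer removes confusion with disulfide dimer. Sizing would reveal aggregation, and competition separates HER2 binding from other differences between the cell lines. They would report a poor batch, however, only after the material was spent, without identifying TCEP as the cause.

For the first batch, I would reduce with about tenfold TCEP for 30 minutes at room temperature, keeping the protein concentrated enough for TCEP to be around 1 mM. Then pass it through two successive spin columns equilibrated in the degassed HEPES/EDTA, which should leave far less than one equivalent. Couple immediately at 25 total maleimides per protein for two hours, quench with cysteine and dialyse as drafted.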